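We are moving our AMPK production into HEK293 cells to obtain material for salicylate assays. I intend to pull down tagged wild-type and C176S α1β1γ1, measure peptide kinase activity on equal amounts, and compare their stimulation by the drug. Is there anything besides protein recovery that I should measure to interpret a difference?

Measure phosphorylation. Made in E. coli Rosetta (DE3), C176S lacks detectable β1-pSer108, unlike separately prepared wild-type, and so responds poorly to salicylate despite being functional. Do not assume that loss in mammalian cells, where Ser108 autophosphorylation depends on pThr172.

Blot both pull-downs for pSer108, pThr172 and total β, with CaMKK2-treated wild-type as a positive control. Check a sluggish mutant with A-769662 plus AMP. To remove any mismatch, try CaMKK2 and MgATP on both until the sites plateau. Compare salicylate responses only at matched phosphorylation.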